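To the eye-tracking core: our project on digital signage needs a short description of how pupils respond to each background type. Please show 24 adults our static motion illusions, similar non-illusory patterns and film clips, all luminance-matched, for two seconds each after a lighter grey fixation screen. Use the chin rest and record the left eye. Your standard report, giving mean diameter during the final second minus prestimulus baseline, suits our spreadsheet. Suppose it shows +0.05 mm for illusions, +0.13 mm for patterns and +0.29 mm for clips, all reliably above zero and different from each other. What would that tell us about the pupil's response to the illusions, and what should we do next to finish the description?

We have several processes sharing these two seconds, and they run at different speeds. Leaving a lighter fixation screen starts a slow dilation that can reach tenths of a millimetre. Meanwhile, the onset of spatial structure can constrict the pupil even without added light, beginning after roughly a quarter of a second, bottoming out near one second and then recovering. That can also amount to tenths of a millimetre, so our +0.05 mm could be the small remainder of two larger, opposing movements.

Our averaging window falls right across that recovery. A pupil climbing from −0.15 to +0.25 mm during the final second gives the same mean as one sitting at +0.05 mm, yet we would describe them quite differently. Statistical reliability cannot separate them, but the samples behind the report can. Even those cannot tell us what the dimming alone would do. If a plain screen gave +0.20 mm, the illusions would actually be holding the pupil smaller.

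We need worry less about the recording arrangement. The two pupils move together, so the left eye suffices, and the chin rest keeps camera distance steady. Luminance matching makes the ranking useful for these backgrounds, although differences in contrast, colour and real motion prevent us from reading it as a ranking of arousal.

We could confidently say that final-second pupil size is 0.08 mm smaller with illusions than with patterns, but not that illusions cause dilation. A hidden early constriction is a real, unproven risk. To finish the description, we should plot the full baseline-corrected time courses against interleaved plain-screen trials at the same luminance, added before recording starts, and enter the size and timing of any dip and recovery in the spreadsheet.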